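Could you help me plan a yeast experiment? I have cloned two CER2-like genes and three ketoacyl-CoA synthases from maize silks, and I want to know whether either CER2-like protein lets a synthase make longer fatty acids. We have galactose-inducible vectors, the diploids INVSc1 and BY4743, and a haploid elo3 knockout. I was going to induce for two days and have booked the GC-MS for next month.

Change the vectors before you start. With two days of GAL1 induction, maize pairs can raise the amount of very long chain fatty acids while stopping at 28:0, even though they can make 30:0 in the same host under another regime. You could end up assigning the wrong function to both proteins.

1. Begin with whichever synthase is most closely related to CER6.
2. Clone it and each accessory gene behind the constitutive GPD (TDH3) promoter on high-copy plasmids with different selection markers.
3. Transform INVSc1 with each pair, each gene alone, and empty vectors. Fill out the single-gene strains with the other empty plasmid so that all share one medium.
4. Grow three independent transformants of each in selective glucose medium at 30°C for 72 hours. Treat GPD, glucose and the later harvest as a package, because their individual contributions are unknown. This is the choice that matters most.
5. Prepare methyl esters, and inject dilute standards to show that you would see traces of 30:0 and longer chains.
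6. Record total amount and longest product as two outcomes. Call extension when a pair makes a longer product that every control lacks.
7. Repeat in BY4743.

Leave the knockout in the freezer for now. Haploids with elongase deletions can give no extension even when the plant genes are expressed, although it is unclear whether the deletions or the ploidy are responsible.

If nothing longer appears, report the promoter, medium, time and strains, and call the limit provisional. The support for GPD comes from only a few maize pairs, so try yours under GAL1 as well before settling on a negative.

If 30:0 does appear, remember that yeast supplies the rest of the elongase. You will have shown neither binding nor the mechanism in silks, so follow up with plant mutants or complementation.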